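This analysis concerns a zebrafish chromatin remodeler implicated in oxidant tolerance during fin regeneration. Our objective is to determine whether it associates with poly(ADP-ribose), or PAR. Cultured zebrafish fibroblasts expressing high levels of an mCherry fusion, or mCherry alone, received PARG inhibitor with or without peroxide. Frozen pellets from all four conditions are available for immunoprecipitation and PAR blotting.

Compare total PAR across all four conditions before immunoprecipitating anything. An abundant stress response protein can prevent ligand formation and cause a false negative. Human CHD6 suppresses PAR even under PARG inhibition, but this remodeler remains untested.

Preserved induction will permit co-immunoprecipitation. If induction is lost, we will apply unstressed extracts containing PARP and PARG inhibitors to bead-bound biotin-PAR and immunoblot for mCherry. Interpretation will require clean biotin-only and mCherry-only controls and successful capture of a known binder. Positive results will be reported as association, possibly bridged.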